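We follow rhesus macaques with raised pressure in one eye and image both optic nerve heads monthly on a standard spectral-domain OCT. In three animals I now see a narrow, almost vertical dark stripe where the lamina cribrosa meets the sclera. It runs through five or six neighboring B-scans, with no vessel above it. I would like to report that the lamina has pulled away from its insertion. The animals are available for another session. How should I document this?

Use that session to test whether the stripe survives polarization-independent imaging. A conventional scanner detects only the part of the returning light whose polarization matches its reference beam. Scleral collagen is birefringent, so it alters that polarization and can make intact tissue look black. Such a stripe needs no vessel, withstands averaging, and can extend through neighboring slices and into en face views.

1. Arrange access to a scanner with polarization-diversity detection, meaning that it records two orthogonal channels. Ask about this explicitly, since a swept source does not guarantee it.
2. Balance the reference power between channels, acquire a dense volume of each suspect eye, and save the complex signals E1 and E2.
3. Build two images from that one acquisition. |E1 + E2|² imitates conventional OCT, while |E1|² + |E2|² is independent of polarization.
4. If shadows hide the lamina, convert both with μ = ln(1 + I/S)/(2Δ). Here I is linear pixel intensity, S is the summed intensity below the pixel, and Δ is axial pixel spacing. This attenuation conversion leaves birefringence artifacts in place.
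5. Find your stripe in the conventional-style image first. Otherwise, you could land on the wrong slice and believe it had disappeared.
6. Open the identical slice in the polarization-independent image. This is the deciding comparison. A stripe that fills in is an artifact, and one that stays dark supports disinsertion once shadowing is ruled out. Confirm on the paired en face views.

If you cannot get such a scanner, name your device, tally these stripes apart from central holes, and describe them as suspected defects with birefringence artifact not excluded. Check whether your conclusion holds if one or more are false. Evidence on how often this happens is thin even in people, so settle each macaque individually without assuming a rate.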